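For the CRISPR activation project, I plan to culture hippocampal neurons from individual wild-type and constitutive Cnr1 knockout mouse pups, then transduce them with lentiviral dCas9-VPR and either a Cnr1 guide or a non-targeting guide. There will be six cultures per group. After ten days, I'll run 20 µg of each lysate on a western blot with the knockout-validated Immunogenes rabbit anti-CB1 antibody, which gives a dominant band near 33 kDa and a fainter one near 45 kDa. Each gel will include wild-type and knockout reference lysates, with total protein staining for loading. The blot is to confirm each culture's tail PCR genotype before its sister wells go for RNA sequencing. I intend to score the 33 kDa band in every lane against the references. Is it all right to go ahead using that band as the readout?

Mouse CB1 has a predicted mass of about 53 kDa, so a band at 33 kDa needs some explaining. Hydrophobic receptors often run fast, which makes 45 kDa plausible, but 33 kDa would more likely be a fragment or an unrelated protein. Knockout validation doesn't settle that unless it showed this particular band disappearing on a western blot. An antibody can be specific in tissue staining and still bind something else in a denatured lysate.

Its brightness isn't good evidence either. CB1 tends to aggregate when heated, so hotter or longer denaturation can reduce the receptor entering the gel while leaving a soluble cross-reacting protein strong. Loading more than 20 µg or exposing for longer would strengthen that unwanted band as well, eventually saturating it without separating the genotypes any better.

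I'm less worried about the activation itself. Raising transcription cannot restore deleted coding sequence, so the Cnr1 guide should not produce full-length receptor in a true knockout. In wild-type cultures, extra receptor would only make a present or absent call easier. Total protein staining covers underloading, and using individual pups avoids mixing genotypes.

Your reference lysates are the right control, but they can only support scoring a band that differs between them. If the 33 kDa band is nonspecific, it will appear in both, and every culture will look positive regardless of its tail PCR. But could that happen without your seeing it? It could if you ran no knockout lysate, whereas you have one on every gel, prepared with an antibody already validated against knockouts in mind. A cross-reacting band would be obvious in that lane, just as receptor lost through heating would be apparent from the wild-type reference. The planned blot therefore answers my worry, and a fragment of CB1 would report genotype as well as the whole protein.

The choice of band would need more care if you wanted to measure the activation. A band that depends on the gene need not rise with extra transcription, and the evidence on that is mixed for CB1, so you would have to check each band separately. Your question is only whether the band is there, and its strength in activated cultures does not affect that call.

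Yes, go ahead with the 33 kDa band. Score it as present or absent against the references and compare each result with the tail PCR, as you planned.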